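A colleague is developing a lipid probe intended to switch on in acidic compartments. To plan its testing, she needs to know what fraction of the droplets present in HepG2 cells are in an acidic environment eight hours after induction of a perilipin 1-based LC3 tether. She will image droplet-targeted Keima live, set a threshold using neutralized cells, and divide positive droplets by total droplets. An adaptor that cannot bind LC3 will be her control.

Her plan fits her question. Thresholding becomes a concern when the result is taken to mean total delivery to lysosomes. In HepG2 cells, tethering reduces lysosomal acidity signals and causes triglyceride export, and a pH reporter can be expected to overlook some of what was delivered. A delivery study would need to check detection among LAMP1-enclosed droplets and measure lipid in the medium.

She, however, wants the fraction of remaining droplets that are acidic at one moment. A droplet inside a poorly acidified lysosome belongs among her negatives. An exported droplet is no longer in the cell and belongs in neither her numerator nor her denominator. Adding either back would move her away from the quantity she needs.

She can follow the usual procedure.

1. Load and induce the tether and control cultures together. Her nonbinding control is appropriate, because the perilipin 1 domain raises lipid storage on its own.
2. At eight hours, image live cells at both Keima excitation wavelengths, keeping the settings constant and avoiding saturation. Fixation would destroy the pH differences she is measuring.
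3. Identify droplets without reference to their ratio, for example with a neutral lipid stain in a separate channel, so that acidic and neutral droplets are both included.
4. Subtract background and calculate each ratio so that higher values mean greater acidity.
5. Set one threshold from the neutralized cells, for which their 99th percentile is a reasonable candidate. Confirm in a dish clamped at pH 4.5 that the reporter clears it.
6. Divide passing droplets by all droplets in each cell, and summarize across independent cultures, stating the threshold used.

She should go ahead as planned and report the result as the acidified fraction of cellular droplets at eight hours, with no correction for enclosure or export.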